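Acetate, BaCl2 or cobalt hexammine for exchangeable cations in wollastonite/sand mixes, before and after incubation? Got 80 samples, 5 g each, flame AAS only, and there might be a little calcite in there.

I'd use cobalt hexammine. It works in one short extraction near the sample's own pH, and you can measure both the cations and Co loss (for CEC) by flame AAS. Ammonium acetate dissolves the most calcite and wollastonite, while concentrated BaCl2 is awkward in the flame. All three dissolve some wollastonite, though, so report Ca as extractable rather than exchangeable.

Shake 2 g with 20 mL for an hour, centrifuge and filter promptly, which leaves enough sample for a repeat. The standard reagent is 16.6 mM, but your CEC is probably too low to make a measurable dent in that. Try about 2 mM, aiming for 10 to 40% Co uptake. If calcite is confirmed, presaturate the reagent with it, filter, and subtract the Ca blank. That suppresses calcite dissolution but won't protect the wollastonite.

Before committing all 80, try spare starting mix, sand alone, wollastonite alone and an incubated composite at 15, 30 and 60 minutes. Exchange is fast, so Ca that keeps climbing indicates dissolution, as does a cation sum well above the CEC. Don't simply subtract the unincubated value, because incubation may remove reactive fines and add calcite. Report both values, and compare any treatments against controls incubated for the same time.

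For Ca and Mg, use air-acetylene with about 0.5% lanthanum to overcome silicate interference. Add 0.1% caesium for K and Na, and make the standards in extractant. Extract before and after samples together, with blanks and about 10% duplicates. Pore water salts count too, so run a water extract on 1 g to gauge them.

If dissolution swamps the Ca, report Mg, K, Na and CEC, and estimate Ca by difference, which is reasonable at alkaline pH provided CEC is measurable. Unbuffered 0.1 M BaCl2 is better only if you need to match existing data, or want CEC by compulsive exchange. If your real aim is weathering extent, measure inorganic carbon and leached Ca too, as sand holds very little on exchange sites.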